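Treat a fixed malaria parasite with a DNA-digesting enzyme, and much of its staining by the dye QUMA-1 disappears. That is awkward, because in human cells the dye picks out four-stranded RNA. Reading the parasite's whole glow as RNA overstates the amount. A label's selectivity depends on what else is available for it to mark.

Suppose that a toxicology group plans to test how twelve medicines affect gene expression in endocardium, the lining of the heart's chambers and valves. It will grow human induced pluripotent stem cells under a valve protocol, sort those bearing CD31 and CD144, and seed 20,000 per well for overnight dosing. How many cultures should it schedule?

The arithmetic treats everything labelled as the intended target, and so overcounts whenever something else shares the label. Here the two antibodies are the dye, and blood-vessel endothelium, which even valve protocols produce, is the DNA. The group would overestimate its endocardial yield, grow too few cultures, and risk attributing a vessel's drug response to the heart's lining.

An enzyme can unmask the parasite's signal, but living cells need separating. Within the live CD144+ population, collect cells carrying the leptin receptor, LEPR, and lacking the vascular protein CLDN5, using antibodies that bind outside the cell. Avoid the classic endocardial marker NPR3, since selecting on it discards valve cells. This sort has had little testing across cell lines, so pilot it and check the fractions by qPCR. Then divide the total cells required by the LEPR+ CLDN5− yield per culture, allowing extra for variation between batches.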